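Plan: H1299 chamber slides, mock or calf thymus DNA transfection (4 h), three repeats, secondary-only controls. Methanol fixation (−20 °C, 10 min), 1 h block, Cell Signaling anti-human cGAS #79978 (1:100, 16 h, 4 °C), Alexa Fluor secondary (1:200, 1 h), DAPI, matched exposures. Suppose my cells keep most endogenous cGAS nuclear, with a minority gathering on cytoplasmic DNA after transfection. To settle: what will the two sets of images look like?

Your images will report wherever the primary antibody binds, so the first question is whether something other than cGAS could draw the same pattern. Secondary-only controls cover autofluorescence and secondary sticking, but not primary cross-reactivity. To change the picture, though, an off-target signal would have to rival the real one. H1299 cells express cGAS, and this is a monoclonal antibody against the human protein, so that seems unlikely. An unrelated antigen would also have little reason to gather on transfected DNA. A knockout or knockdown would formally establish the identity of the nuclear signal, which should largely vanish without cGAS.

Methanol could also hide part of the population by extracting soluble protein. However, nuclear cGAS is tightly held on nucleosomes, and cGAS on transfected DNA forms dense assemblies, so both should be retained. Any loss would mostly affect the faint, diffuse cytosolic pool.

Given your premise, I expect mock cells to show predominantly nuclear staining overlapping DAPI, with dim cytoplasm and occasional bright micronuclei or mitotic chromosomes. Transfected cells should keep that nuclear staining, with little obvious dimming, while those that received cytosolic DNA gain distinct cytoplasmic puncta or larger foci. These may look brighter than the nucleus despite holding a minority of the protein, because it is concentrated in a small volume. Larger foci should coincide with extranuclear DAPI, although some DAPI specks will lack cGAS because that DNA is still outside the cell or in endosomes. The secondary-only slides should be essentially dark in the cGAS channel.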